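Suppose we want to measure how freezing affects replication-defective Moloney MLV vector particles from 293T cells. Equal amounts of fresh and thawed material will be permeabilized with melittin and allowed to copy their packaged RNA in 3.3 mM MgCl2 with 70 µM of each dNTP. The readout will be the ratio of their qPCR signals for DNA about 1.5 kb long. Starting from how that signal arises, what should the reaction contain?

Each new long DNA comes from a core that sustained synthesis, which under these conditions depends on millimolar ribonucleotides even though they are not its substrates. The measured ratio is (thawed synthesis + background) / (fresh synthesis + background). Without ribonucleotides, both synthesis terms nearly vanish, so the ratio says little about freezing. Stabilization alone cannot restore those terms: GTP, UTP and extra inositol hexakisphosphate (IP6) all stabilize cores, yet none replaces ATP or CTP. Therefore, give both samples 6.7 mM ATP or CTP with 40–80 µM IP6, and subtract dNTP-free backgrounds before dividing.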